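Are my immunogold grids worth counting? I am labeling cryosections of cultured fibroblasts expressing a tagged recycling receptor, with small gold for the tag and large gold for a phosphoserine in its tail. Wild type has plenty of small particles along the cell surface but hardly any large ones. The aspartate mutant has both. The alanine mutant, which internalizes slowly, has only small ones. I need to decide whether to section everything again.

Normally you would demand phospho-labeling on wild type and none on the mutants, but that assumes the surface receptor is phosphorylated. It may carry phosphate only briefly while moving inward. Aspartate, if your antibody binds it, is an epitope that phosphatases cannot erase, so it can label where wild type does not.

Keep the grids. Blot wild-type, phosphatase-treated, alanine and aspartate receptor together. If the mimic is recognized and the dephosphorylated and alanine forms are weak or blank, its surface gold supports antibody access.

Slow alanine uptake points to endosomes. Prepare wild type with and without a recycling block, such as monensin, and confirm that small gold accumulates inside. Count large-gold density and proximity to small gold separately at surface and endosomes. Treat alanine cells and a knockout lacking cross-reacting relatives identically.

Set cutoffs across independent labelings. Accept those where the mimic labels and blocked wild type gains internal gold that blocked negatives lack.

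This is extrapolated from one antibody in light microscopy, so rely on your controls. The block could also induce phosphorylation.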